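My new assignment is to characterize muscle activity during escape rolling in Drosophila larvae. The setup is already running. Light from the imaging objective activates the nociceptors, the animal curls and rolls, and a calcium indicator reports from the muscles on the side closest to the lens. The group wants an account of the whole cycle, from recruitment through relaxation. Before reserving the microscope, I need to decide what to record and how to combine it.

My biggest decision is the trigger, because it appears to choose what I see. Larvae roll toward nociceptive input, so I should expect about 80% of rolls to show the near muscles shortening into the bend. Simply pooling movies would leave relaxation barely represented, even with both directions equally common.

I will keep this trigger for onsets. For relaxation, I will either allow six rolls per usable movie or drive the Goro command neurons, which can show both phases. The ratio may differ on our rig, and the idea that nearer nociceptors are activated more strongly is unproven, so I will tally views and directions separately before excluding anything.

I will film at 60 frames per second and require both brightening and shortening to call activity, checking a few muscles with tracked ΔF/F. Within each view, I will align by (t − t0)/T, with t0 marking a middle segment's centered ventral midline and T the time until it returns. Muscles lost in the bend may still be active, and dark ones are only undetected in that phase.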